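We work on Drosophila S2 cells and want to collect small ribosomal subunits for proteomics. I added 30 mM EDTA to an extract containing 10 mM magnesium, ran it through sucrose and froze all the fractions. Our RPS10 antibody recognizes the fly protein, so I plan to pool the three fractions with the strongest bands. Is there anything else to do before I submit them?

Choose your pool by locating intact 18S rRNA across the gradient. In human lysate, this EDTA dose appears to strip essentially all RPS10 from the subunit, so your strongest bands could lead you to pool released proteins from the top.

That behavior is not established for flies. Check it by blotting every fraction and comparing RPS10 with 18S. Use a 28S-specific probe to identify large-subunit overlap, since RPLP0 can partly detach too. Pool the fractions rich in 18S and poor in 28S, remembering that these particles may have lost some normal components.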